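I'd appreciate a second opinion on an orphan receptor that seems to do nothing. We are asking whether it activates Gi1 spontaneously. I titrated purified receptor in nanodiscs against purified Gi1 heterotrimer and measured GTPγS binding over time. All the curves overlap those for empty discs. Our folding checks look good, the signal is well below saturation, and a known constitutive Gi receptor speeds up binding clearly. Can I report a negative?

A hasty negative can mislabel a receptor that activates both Gs and Gi as inactive. This happens with cellular cAMP or CRE measurements, where the two pathways push adenylyl cyclase in opposite directions and can cancel. Your reaction contains Gi1 as its only G protein and measures its nucleotide binding directly. There is no opposing pathway, so the usual reading holds.

Subtract nonspecific binding, measured with excess unlabeled GTPγS, and fit the initial slope of each time course. Divide each receptor rate by the empty-disc rate at matched lipid and Gi1 concentrations. Plot that ratio against receptor concentration, with confidence intervals from independent preparations, and show the positive control beside it.

If the ratios remain near one, report no detectable constitutive activation of Gi1 under these reconstitution conditions. Forskolin would have no cyclase to stimulate, and there is no Gs to remove, so neither belongs in your plan. The result leaves open other G proteins, ligand-dependent activity and behavior in a native membrane.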